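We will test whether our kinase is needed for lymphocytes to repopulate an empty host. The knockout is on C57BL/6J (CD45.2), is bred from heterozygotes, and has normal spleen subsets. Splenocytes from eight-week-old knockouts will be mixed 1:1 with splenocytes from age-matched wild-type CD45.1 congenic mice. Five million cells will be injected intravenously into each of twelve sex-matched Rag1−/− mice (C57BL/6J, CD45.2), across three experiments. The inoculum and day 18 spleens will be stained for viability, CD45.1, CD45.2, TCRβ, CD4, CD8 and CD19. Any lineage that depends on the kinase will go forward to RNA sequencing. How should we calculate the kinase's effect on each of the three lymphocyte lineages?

The natural measure for each lineage is the knockout to competitor ratio at day 18, divided by that lineage's ratio in the inoculum. This corrects for imperfect mixing and for small differences in subset composition between donors.

The hosts share CD45.2 with the knockout, which could inflate its count. However, Rag1-deficient mice lack mature T and B cells, so gating first on live TCRβ-positive CD4 or CD8 cells, or on CD19-positive cells, excludes host myeloid and NK cells. Host CD19-positive precursors should be scarce in spleen. Rejection is unlikely with matched sex and MHC, and normal knockout subsets argue against a large difference in starting state.

The two donors, though, are separated by more than the kinase. The CD45.1 mice carry a congenic interval from another strain and come from a separate colony, with its own genetic drift and microbiota. Any of these could alter survival or expansion in an empty host, and by different amounts in each lineage. Normalizing to the inoculum cannot remove an advantage that arises after injection, and three experiments would simply reproduce it. A modest strain effect could then send the wrong lineage to sequencing, or conceal a real defect.

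Heterozygous breeding already produces the mice that separate these explanations. Wild-type CD45.2 littermates share the knockout's background and housing, and can face the same competitor.

I would split the twelve hosts into six receiving knockout plus CD45.1 cells and six receiving wild-type littermate plus CD45.1 cells, with two of each per experiment and a shared competitor preparation. For each mouse and lineage, take the log of the day 18 CD45.2 to CD45.1 ratio divided by its inoculum ratio. The kinase effect is the knockout mean minus the littermate mean within each experiment, averaged over the three experiments and converted to a fold change with a confidence interval. Lineages with a consistent deficit go to sequencing. I am confident this is the right comparison, although the strain effect itself may turn out to be small.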